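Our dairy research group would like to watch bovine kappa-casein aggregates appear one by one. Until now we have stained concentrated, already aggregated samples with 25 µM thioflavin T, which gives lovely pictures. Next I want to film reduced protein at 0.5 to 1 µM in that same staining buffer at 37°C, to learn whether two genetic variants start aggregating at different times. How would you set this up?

I would first cut the dye to 1 µM. Your staining buffer was chosen for finished material, but now the dye will be there while the protein assembles and could change the onset you want to measure. With dilute full-length p53, as little as 10 µM hinders aggregation, while 1 µM gives usable images with no significant effect. That is only one protein, so test casein directly.

1. For each variant, take the lowest protein concentration that yields measurable aggregates and prepare reactions containing 0, 0.5, 1, 5 and 10 µM dye.

2. Grow them as 30 µL droplets, clear of the walls, in a sealed, humidified glass-bottomed chamber. Allow up to 72 hours for this pilot.

3. At the finish, raise every droplet to the same dye concentration and promptly compare particle numbers, areas and brightness. Unequal staining could make an inhibited reaction look normal.

4. Film both variants at the lowest concentration that shows particles and agrees with their dye-free controls. Do not aim for any particular excess over protein.

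For faint spots, try averaging about 50 exposures of 50 ms and applying a bandpass filter.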